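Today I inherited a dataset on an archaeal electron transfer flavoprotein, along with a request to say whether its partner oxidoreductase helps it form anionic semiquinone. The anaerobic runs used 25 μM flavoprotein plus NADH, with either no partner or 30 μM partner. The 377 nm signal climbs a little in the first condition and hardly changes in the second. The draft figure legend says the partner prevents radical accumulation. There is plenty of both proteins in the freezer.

These traces are sums of opposing changes: semiquinone adds absorbance, while NADH consumption and hydroquinone formation remove it. Fitting handles that much. But association with the partner could also weaken the radical's own band, so references from separate proteins might show less product where there is more. I cannot endorse that legend yet.

I'll generate semiquinone with dithionite under nitrogen, stopping at maximal 377 nm absorbance, then add only partner at the reaction concentrations. If the spectrum promptly falls below the dilution-adjusted sum of its parts without partner reduction, I'll suspect binding and use electron paramagnetic resonance (EPR) to see whether the radical survived.

Above all, I need spin counts for both reactions, frozen at matching endpoints. I'll run 5–80 μM standards at the same nonsaturating settings and compare double integrals, using an independent spin standard if conversion is incomplete. Resting signals don't count as product, nor does anything much narrower than 13–15 G.

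The legend will follow those counts, which give yields but no rates. With only one known example of this masking, I won't presume the outcome.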